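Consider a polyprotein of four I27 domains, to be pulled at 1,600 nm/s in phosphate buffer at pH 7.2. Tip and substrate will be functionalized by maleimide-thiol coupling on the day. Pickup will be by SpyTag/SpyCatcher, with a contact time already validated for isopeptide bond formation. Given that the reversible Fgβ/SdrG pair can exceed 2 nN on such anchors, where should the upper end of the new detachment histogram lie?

One might fear that the covalent bond will not have time to form, but the validated contact time removes that concern.

The harder issue is that the benchmark comes from an assembly that can be tested over and over, whereas the prediction concerns one tested only once. Ranking links by strength assumes that each has a fixed strength. If sublimiting loads reinforce a link, the repeated test measures the reinforced version and the single test measures the original.

The link in question is the maleimide-thiol adduct. Its succinimide ring is initially closed, and stretching promotes a ring-opening hydrolysis that makes the attachment stronger. A reversible handle allows the anchors, especially those on the tip, to accumulate pulls. A covalent tether has only the brief ramp that ends in its rupture. Anyone who predicts "at least 2 nN" will thus probably overestimate, and may take a normal result for a faulty preparation.

Expect the histogram to end below the roughly 2 nN available reversibly. Unconditioned anchors are the likely reason, although this explanation is inferred and the evidence gives no general size for the drop.

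Keep the existing cantilevers and deflection range, and obtain the number from a pilot. Accept only single tethers with four I27 unfoldings. Calculate each loading rate as retraction speed times the slope of force against piezo displacement just before rupture, and compare handles at matched rates. Use medians and upper percentiles, because the largest value climbs as more curves are collected.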